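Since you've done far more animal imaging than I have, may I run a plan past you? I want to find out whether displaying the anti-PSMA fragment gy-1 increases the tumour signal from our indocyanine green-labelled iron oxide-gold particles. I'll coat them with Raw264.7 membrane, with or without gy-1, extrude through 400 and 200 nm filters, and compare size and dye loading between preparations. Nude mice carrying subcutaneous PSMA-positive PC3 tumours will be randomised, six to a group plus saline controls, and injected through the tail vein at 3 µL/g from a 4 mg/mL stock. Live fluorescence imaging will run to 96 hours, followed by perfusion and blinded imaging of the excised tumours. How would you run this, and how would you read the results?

Let's start with what we're borrowing. Membrane coating by extrusion was worked out largely on well-dispersed polymer spheres, which pass through filters and don't quench dye. Our cores are dense, magnetic and partly gold, so we should check whether those assumptions carry over.

First, clusters could stay on the 200 nm filter. That would mislead us if one preparation lost appreciably more, but with identical cores and similar membranes a large difference is unlikely. We can set the 4 mg/mL concentration after extrusion, using iron or gold content.

Second, gold quenches nearby indocyanine green, and crowded dye quenches itself. To fake targeting, quenching would have to differ between preparations by about as much as the tumour signals do. With matched cores and loading, it should mostly cost us sensitivity in both arms. We can compare the brightness of equal doses in the imager.

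Third, noncovalently held dye can transfer to plasma proteins. The liver clears released dye quickly, and gy-1 is unlikely to change leakage much, so this should mainly weaken late signals and brighten the liver and gut.

I'd run it as planned. We're giving 12 mg/kg, or 60 µL for a 20 g mouse. We'd image before injection and at roughly 1, 6, 24, 48, 72 and 96 hours with fixed settings, then image the perfused tumours, liver and spleen. Saline gives us background, while membrane without gy-1 is our real comparator. We should expect signal in both particle groups from passive accumulation. A higher background-subtracted signal with gy-1, persisting in excised tumours after allowing for size, means that displaying it increases tumour signal. Similar curves with clear signal mean no detectable benefit at this dose. To go further and claim PSMA specificity, we'd add a blocking group or PSMA-negative tumours.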